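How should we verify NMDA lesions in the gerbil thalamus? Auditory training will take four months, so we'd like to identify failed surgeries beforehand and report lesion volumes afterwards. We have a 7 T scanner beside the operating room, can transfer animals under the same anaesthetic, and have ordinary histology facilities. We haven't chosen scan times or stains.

**Best answer:** An extra anaesthetic is the common concern with imaging, but your transfer avoids one.

You're asking for both detection and measurement. A strong reaction to injury can be excellent for detection while giving a poor outline of what dies.

In rats at 7 T, oedema can give its largest T2-bright region just one hour after NMDA, with little after vehicle or failed infusions. Taken as lesion size, it would inflate your figure about fivefold. Later, low-power tracing on cresyl violet can halve the figure, or worse after months, perhaps because stained glia blur the border and gliosis then recedes.

Evidence across labs is mixed, so test this in gerbils. Scan pilot animals, including vehicle controls, at one hour and again at three in case the signal develops later. Compare with histology to choose a time and an exclusion cutoff. For final volumes, stain for NeuN, trace the neuron-free zone with its gliosis on regularly spaced sections, and multiply summed area by section spacing.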